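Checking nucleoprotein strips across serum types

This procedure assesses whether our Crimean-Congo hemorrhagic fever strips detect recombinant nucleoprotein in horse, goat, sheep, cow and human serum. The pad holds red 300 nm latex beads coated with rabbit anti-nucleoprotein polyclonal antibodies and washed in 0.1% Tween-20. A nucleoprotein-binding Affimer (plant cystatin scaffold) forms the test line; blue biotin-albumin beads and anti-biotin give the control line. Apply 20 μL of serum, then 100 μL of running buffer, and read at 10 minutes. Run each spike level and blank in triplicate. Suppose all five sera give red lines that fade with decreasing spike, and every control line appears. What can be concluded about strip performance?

A red line forms whenever antibody-coated beads are retained at the Affimer. Within one serum, the spiked samples and blank share the same matrix and differ essentially only in nucleoprotein, so a line that fades with decreasing spike is responding to that protein.

Serum components could nevertheless hold beads at the line without antigen. Heterophilic or anti-rabbit antibodies can do this in conventional sandwiches by bridging two immunoglobulins, but here they would have to link rabbit IgG to an unrelated plant cystatin scaffold, which is much less likely. General stickiness remains possible, although the Tween wash and fivefold volume of running buffer work against it. To explain the result, such binding would have to track the spike in all five sera, whereas it should be roughly constant within each. At most it would add a floor that obscures the weakest spikes. The blue control would not reveal that floor, but each serum's own blank would, since it contains the same potential interferents.

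Matrix effects do not necessarily cancel between species. Viscosity and protein content can change flow and capture, so equal spikes may give unequal intensities, and a control line confirms flow without establishing equal sensitivity. This could shift the faintest visible level, but it cannot undo detection already seen in each serum.

The supported conclusion is that the strips run properly and detect recombinant nucleoprotein in a concentration-dependent way in all five sera tested. The blanks are expected to be clear, and the approximate visual detection limit for each serum is the lowest spike consistently distinguishable from its own blank at 10 minutes. This establishes analytical compatibility with these sera, while diagnostic sensitivity and specificity would require samples from infected and uninfected individuals.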